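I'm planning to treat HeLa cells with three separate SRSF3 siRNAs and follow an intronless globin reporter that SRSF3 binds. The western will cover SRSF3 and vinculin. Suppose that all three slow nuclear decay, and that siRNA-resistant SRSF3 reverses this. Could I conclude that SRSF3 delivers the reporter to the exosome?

All your tests remove or return the entire protein, along with anything that relies on it. When two things vanish together, the one you were aiming at tends to be blamed for both. Enzymologists meet this when deleting a polymerase loop also removes a DNA-contacting residue at its edge: the whole loop seems vital, although that residue accounts for the defect.

What goes missing alongside SRSF3 in HeLa is NEXT, the exosome adaptor made of RBM7, ZCCHC8 and MTR4. Its loss could explain much or all of the stabilisation, even of a bound RNA, so you would risk overstating delivery. Agreement between siRNAs and rescue address off-target effects, but both explanations predict them.

Add those three proteins and RRP40 to every western, and quantify against diluted control lysate. Measure a promoter upstream transcript in the same nuclear RNA, with RRP40 knockdown as a positive control. If it rises with your reporter, suspect generally impaired decay. While NEXT is reduced or unmeasured, write: "SRSF3 promotes reporter turnover, either directly or by maintaining NEXT, and both routes may operate."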